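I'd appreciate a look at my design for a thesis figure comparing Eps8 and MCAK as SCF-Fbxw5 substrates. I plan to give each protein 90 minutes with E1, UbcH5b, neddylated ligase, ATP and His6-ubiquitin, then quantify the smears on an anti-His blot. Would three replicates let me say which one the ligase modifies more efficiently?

Replace the His6-ubiquitin with untagged before you think about replicates. MCAK reacts weakly with the tagged form and much faster without the tag, whereas Eps8 shows no visible impairment after 90 minutes with UbcH5b. Your design could reproducibly undersell MCAK.

Don't conclude that Eps8 is immune, though. The slowdown could be particular to MCAK, or the tagged reagent could be generally sluggish, with 90 minutes giving Eps8 time to catch up. That remains open.

Set up each substrate at 0.2 µM with 75 µM untagged ubiquitin, 170 nM E1, 1 µM UbcH5b and 0.15 µM neddylated ligase. Add ATP and incubate at 30°C, with parallel tubes omitting ligase. Forty-five minutes suits MCAK, but withdraw several earlier aliquots so you can compare both proteins while product is still accumulating.

Swap anti-His for antibodies against Eps8 and MCAK, and measure the share of each protein that becomes modified. Run your three replicates that way, and build the figure from the untagged time courses.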